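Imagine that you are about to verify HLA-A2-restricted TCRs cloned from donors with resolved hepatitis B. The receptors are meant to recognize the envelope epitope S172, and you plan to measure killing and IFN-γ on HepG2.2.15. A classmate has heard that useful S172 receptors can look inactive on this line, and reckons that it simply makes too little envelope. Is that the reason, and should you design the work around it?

You should certainly plan for the miss. Some S172 receptors activate neither CD8 nor CD4 cells on HepG2.2.15. Yet such a receptor can kill infected HLA-A2-expressing HepaRG, as well as a HepG2 line that makes more envelope.

Your classmate's explanation, however, remains a hypothesis. Scarce antigen together with modest avidity could do it, and processing or HLA-A2 supply might also play a part.

So here is the step to remember: give every receptor a second, unrelated target before you reject it. Use HLA-A2-expressing HeLa transfected with the S gene, beside the same cells without antigen. As you are starting fresh, try including a high-envelope line too, so that both background and antigen level vary. Read killing as well as IFN-γ, because cytokine release on the high-envelope HepG2 line is sometimes weak.

Could a positive control against another epitope save you the trouble? No. CD8 cells directed against core C18 kill HepG2.2.15, and so do those against S20, which comes from the very same protein as S172.

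If you are still undecided, transfect the failing line with strongly expressed, full-length envelope carrying the matching epitope, alongside empty vector. Verify expression and repeat both readouts. If the response appears, keep the receptor and note that it may need plentiful antigen. Otherwise, count that target as uninformative unless another S172 receptor responds to it without added peptide.

Finally, HeLa cannot speak for liver cells, so take your finalists to infected ones. You can differentiate HLA-A2-transduced HepaRG for four weeks with 1.8% DMSO and infect overnight at an MOI of 200 with 5% PEG. Ten days later, add T cells for 44 hours without hydrocortisone, then measure IFN-γ, ALT release, HBeAg and viral DNA per well.

For your donor receptors, call one nonreactive only if it fails throughout, including on cells known to present S172. Advance each one that specifically recognizes processed envelope on any target.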